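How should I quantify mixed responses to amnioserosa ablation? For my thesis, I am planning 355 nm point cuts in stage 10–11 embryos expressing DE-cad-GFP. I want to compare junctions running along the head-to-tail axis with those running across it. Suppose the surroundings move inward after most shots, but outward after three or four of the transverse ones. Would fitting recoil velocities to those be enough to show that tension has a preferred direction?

The usual approach is to fit every outward movement as recoil, but that assumes you cut only the junction. Many amnioserosa nuclei extend under neighbouring cells, and your laser can damage them from the junctional plane. In this tissue, junctions normally move toward the wound, and the occasional outward response goes with a cut nucleus. The support is an observed pattern and not a controlled experiment, but a velocity fit cannot tell you what you struck.

Image Histone-RFP alongside your DE-cad-GFP. Take z-stacks with 0.3 µm steps and, most importantly, check each cut for a nuclear hit. Get the direction of movement from projections 0.8 s before and 4.8 s after the shot. Include uncut tissue for drift and some germband cuts as a standard for real recoil.

Expect your outward cases to be concentrated among the hits. Any that occur with intact nuclei are not explained that way and are worth fitting. Compare the two orientations using only cuts that missed nuclei, and keep the hits out of your argument for directional tension.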